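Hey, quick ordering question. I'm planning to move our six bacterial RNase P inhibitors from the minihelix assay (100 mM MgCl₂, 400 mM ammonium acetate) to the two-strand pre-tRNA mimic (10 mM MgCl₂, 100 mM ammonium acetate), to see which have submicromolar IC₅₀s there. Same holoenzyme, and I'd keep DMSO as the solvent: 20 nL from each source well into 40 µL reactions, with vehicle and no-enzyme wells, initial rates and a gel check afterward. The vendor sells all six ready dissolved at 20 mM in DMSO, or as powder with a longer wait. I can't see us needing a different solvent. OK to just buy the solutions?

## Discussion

How much compound reaches the reaction? Putting 20 nL into 40 µL is a 2,000-fold dilution. A 20 mM stock therefore gives a top concentration of 10 µM. That is ten times your cutoff, so it is enough to identify submicromolar IC₅₀s. Weaker compounds may give incomplete curves, but you would still have your answer. The lower doses can come from DMSO dilutions in the source plate.

How much solvent goes along with it? The final DMSO is 0.05 percent. Could the new conditions make that matter? Lower magnesium and salt can make RNA folding and a two-strand substrate less stable. Still, I would not expect so little DMSO to disturb either. The vehicle wells carry the same amount and will show whether the rate is usable.

Could compound drop out on the way? It might precipitate or aggregate on meeting buffer. Direct transfer avoids concentrated aqueous intermediates, and the doses that decide your question are around 1 µM or below. Powder dissolved in DMSO would face the same step anyway. Stocks can also absorb water during storage, but that applies to homemade ones too.

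Could the signal mislead you? A compound might bind the substrate or interfere with detection. The no-enzyme wells and gel check help separate real changes in cleavage from readout effects. Potencies may also shift with the new substrate and lower magnesium. That is what you are trying to measure, and it does not depend on the form you order.

What would powder buy, then? It would mainly allow another solvent or a stronger stock. I see no need for either at this dilution and cutoff, and I am confident the longer wait would gain you little. Yes, buy the 20 mM DMSO solutions and run the assay as planned.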